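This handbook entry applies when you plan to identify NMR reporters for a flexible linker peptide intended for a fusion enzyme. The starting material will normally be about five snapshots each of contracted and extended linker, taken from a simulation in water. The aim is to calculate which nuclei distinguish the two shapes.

1. Strip the waters. With this few snapshots, they erase most DFT separation between very compact and very extended states of a disordered, proline-rich peptide, despite improving amide proton shifts. Linkers may respond likewise.
2. Run SPARTA+ first, because it is cheap. Reserve DFT in COSMO continuum (dielectric 78.4) for uncovered nuclei.
3. Since laboratories' results conflict, compare preselected residues with and without waters within 4 Å before full DFT. Restore waters where useful separation holds.
4. Score every nucleus, since atom type predicts little. Select those whose mean gap exceeds 3.29 pooled standard deviations.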